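A modeller would naturally assume that a simulated crystal with the right dimensions is sound. Yet urea modelled with automatically generated LigParGen parameters looks acceptable after energy minimization and collapses into disorder at room temperature, probably because its charges are too strong.

A gene editor might likewise count fluorescent cells as repaired. But a reporter with its own promoter can shine while the corrective sequence beside it yields almost no protein, possibly because the promoters interfere. Both are accepting an easy test in place of a harder one.

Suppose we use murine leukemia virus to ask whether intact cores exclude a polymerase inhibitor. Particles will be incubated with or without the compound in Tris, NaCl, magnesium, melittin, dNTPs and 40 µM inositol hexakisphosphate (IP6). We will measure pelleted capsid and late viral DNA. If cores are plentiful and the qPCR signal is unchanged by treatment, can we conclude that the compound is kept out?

This reading takes presence as proof of operation, although operation demands more. Like the crystal's dimensions or the cell's glow, the pellet can look right despite failure. Both tubes could be near background, making the core seem protective when there was little synthesis to inhibit.

This mix does leave cores largely inactive, because it lacks millimolar ribonucleotides. Why they are needed is unknown.

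1. Add 6.7 mM neutralized ATP or CTP. GTP, UTP and extra IP6 stabilize cores but are no substitute.
2. Incubate for ten hours at 37 °C.
3. Confirm that omitting dNTPs, or adding AZT triphosphate, markedly lowers the signal.
4. Only then compare DNA yields with and without the compound.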